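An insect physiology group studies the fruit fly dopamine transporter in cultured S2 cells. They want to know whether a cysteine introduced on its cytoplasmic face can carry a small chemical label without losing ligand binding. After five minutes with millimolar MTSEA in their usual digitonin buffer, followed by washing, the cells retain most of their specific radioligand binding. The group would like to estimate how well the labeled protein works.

Start with the reaction at the cysteine. Let C be the applied reagent concentration and aC the average concentration reaching the cytoplasmic face. After time t, the modified fraction is f = 1 − exp(−kaCt). If modification removes a fraction E of binding, the measured inhibition is

I = E × [1 − exp(−kaCt)].

Weak inhibition can thus mean a harmless label, with small E, or poor access, with small a. A large C cannot settle the matter, because a can be nearly zero in unpermeabilized cells despite MTSEA's reputation for crossing membranes. A mixture of open and sealed cells can even produce a false plateau.

To separate the terms, vary access. Run MTSEA curves from 1 μM to 5 mM across increasing digitonin doses, dividing each by its own detergent-only control. Select the lowest dose beyond which inhibition stops increasing, provided that specific membrane binding survives. Doses from mammalian cells may not transfer to S2 cells, so find this one directly. Check that the parent lacking the cysteine reacts negligibly there.

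Only when inhibition plateaus with both detergent and reagent does 1 − I estimate the binding retained by labeled protein.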